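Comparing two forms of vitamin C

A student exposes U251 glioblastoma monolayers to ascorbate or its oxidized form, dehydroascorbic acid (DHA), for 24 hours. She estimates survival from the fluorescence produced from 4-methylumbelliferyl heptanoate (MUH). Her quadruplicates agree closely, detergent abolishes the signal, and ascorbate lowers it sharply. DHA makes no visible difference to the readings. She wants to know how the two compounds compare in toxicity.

Her controls show that the assay is precise and detects gross killing. They do not show that its signal, total esterase activity, follows cell number under DHA. At a few millimolar DHA, a glioblastoma culture may fall short of control by as much as half with little change in MUH. The apparently negative result therefore needs another measurement.

She should repeat the experiment, adding a 48-hour plate and extra wells for counting. After the fluorescence is read, the same wells are washed, fixed for 30 minutes in cold 10% trichloroacetic acid, rinsed and dried. Protein is stained for 15 minutes with 0.4% sulforhodamine B (SRB) in 1% acetic acid. Following acetic acid rinses and drying, the dye is dissolved in 10 mM Tris base and read at 520 nm, less 620 nm.

Both assays are blank-subtracted and plotted as percentages of untreated cells. Where SRB and counts decline without MUH, they decide the conclusion: DHA is active, though less potent than ascorbate. This discrepancy has little documentation, and her own counts will show whether it applies.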